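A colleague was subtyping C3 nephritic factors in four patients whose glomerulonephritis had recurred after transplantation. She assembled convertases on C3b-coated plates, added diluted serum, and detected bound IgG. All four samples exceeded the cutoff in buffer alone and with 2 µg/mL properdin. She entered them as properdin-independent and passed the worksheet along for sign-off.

Most people would read those paired positives as she did, but properdin-inhibited antibodies often stay above cutoff at this low dose. She should report the binding values and mark the subtypes undetermined. Next, she should measure convertase stabilization in serum with and without properdin blockade, scoring each condition after its own control returns to background. Independence requires stabilization in both, whereas activity only under blockade indicates inhibition. A binding titration from zero to beyond 4 µg/mL properdin, compared with functionally typed references, can then support each assignment.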